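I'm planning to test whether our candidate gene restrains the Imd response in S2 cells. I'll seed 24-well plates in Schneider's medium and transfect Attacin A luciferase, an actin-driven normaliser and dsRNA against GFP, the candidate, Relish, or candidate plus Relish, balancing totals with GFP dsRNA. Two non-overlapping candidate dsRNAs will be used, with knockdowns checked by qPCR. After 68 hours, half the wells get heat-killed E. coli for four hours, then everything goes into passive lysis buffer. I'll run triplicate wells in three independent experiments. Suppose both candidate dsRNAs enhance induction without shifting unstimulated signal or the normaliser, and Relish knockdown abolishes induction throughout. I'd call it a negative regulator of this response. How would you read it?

A larger induction ratio can arise without stronger signalling, so the denominators are the first place to look. A knockdown that slowed growth or weakened the actin promoter could inflate normalised luciferase, and a lower baseline could inflate fold induction. In the outcome you describe, neither the normaliser nor the unstimulated signal moves, so the gain lies in stimulated Attacin A reporter output.

Off-target silencing is a real possibility with long dsRNAs, but two non-overlapping sequences with confirmed knockdown are unlikely to share an accidental target. Balancing with GFP dsRNA controls for total load. Competition between dsRNAs could weaken candidate silencing in the double knockdown, but qPCR would show that, and it would not explain induction disappearing altogether.

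S2 cells vary in their responsiveness, and ecdysone pretreatment is often used to raise PGRP-LC expression. That would matter if your controls failed to respond, whereas your scenario already includes Relish-dependent induction. Heat-killed E. coli is also a mixed stimulus, so the extra signal might in principle come through another pathway. Its loss in the double knockdown argues against a route that bypasses Relish. Four hours is early, but it is long enough to make luciferase, and any shortfall in timing would more likely hide an effect than create one.

The Relish result does not place the candidate upstream of Relish, because removing an essential transcription factor would erase the response wherever the restraint acted. Your claim needs neither that placement nor a direct interaction. An unchanged baseline is also compatible with a brake that matters only once signalling starts.

I would read it as you do and go ahead as planned. With those results, I would be fairly confident that the candidate is a negative regulator of the Relish-dependent Attacin A response to E. coli in S2 cells, with little risk that an assay artefact explains it.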